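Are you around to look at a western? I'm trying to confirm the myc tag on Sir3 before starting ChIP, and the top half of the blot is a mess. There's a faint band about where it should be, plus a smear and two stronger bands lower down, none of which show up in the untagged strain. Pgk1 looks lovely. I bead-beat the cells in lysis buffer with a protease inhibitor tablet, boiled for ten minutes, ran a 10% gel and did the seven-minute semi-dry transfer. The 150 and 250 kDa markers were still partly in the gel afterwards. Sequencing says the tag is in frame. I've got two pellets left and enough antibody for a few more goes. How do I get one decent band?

Your Sir3 is probably being degraded during lysis, and poor transfer is losing much of what survives. The tag looks fine, since the bands are specific to that strain.

Try TCA on one pellet. Add cold 20% TCA while it's still frozen, bead-beat, spin and wash with cold acetone. Resuspend in sample buffer, add Tris base if it turns yellow, and heat at 65°C for ten minutes.

Run a 7.5% gel alongside your old lysate and untagged control. Wet-transfer overnight at 30 V in the cold with 10% methanol and 0.05% SDS, then check with Ponceau. Expect roughly 115 to 150 kDa, depending on myc copy number.

If only the old lysate shows fragments, lysis was responsible, so add fresh 1 mM PMSF for ChIP. If both do, boil the last pellet straight in SDS and urea buffer before bead-beating.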